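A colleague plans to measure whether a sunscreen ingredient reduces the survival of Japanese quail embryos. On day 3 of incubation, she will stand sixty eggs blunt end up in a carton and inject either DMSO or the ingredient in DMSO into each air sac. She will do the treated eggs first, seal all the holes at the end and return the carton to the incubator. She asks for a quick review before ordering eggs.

A quick reading of her survival counts could blame the sunscreen ingredient for deaths caused by handling, because the treated eggs would stand longest after injection. Early chicken embryos given DMSO through the air sac die more often when left upright, even for a few minutes. That experience comes from chickens, but she should not assume that quail can safely wait.

I would replace the carton with a horizontal rack and incubate the eggs on their sides, with turning, from the start. With melted paraffin wax ready, she should lift one egg, inject it, seal it and lay it down immediately. Only then should she touch another. The same goes for the DMSO controls.

This routine serves well in chickens, although the size of its benefit has not been measured. Neither the chicken dose volume nor the chicken survival rate should be assumed for a much smaller egg. She should choose a volume suited to quail, include some uninjected eggs, and run the experiment one egg at a time.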